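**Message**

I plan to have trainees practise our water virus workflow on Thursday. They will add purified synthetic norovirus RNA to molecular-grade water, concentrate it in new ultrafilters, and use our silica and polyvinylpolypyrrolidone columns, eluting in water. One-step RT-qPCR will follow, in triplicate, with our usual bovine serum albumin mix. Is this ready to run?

**Reply**

Any concentration step makes me ask what else is being concentrated, since passengers can disable the next reaction. Sequencers meet this when a larger volume of DNA brings in enough elution buffer, reportedly, to spoil a rapid Nanopore library.

With field water, the passengers are humic substances, which can survive both columns and hide viral RNA despite albumin. For those samples, T4 gene 32 protein at 25 ng/µL can help greatly, although experience differs between labs and it needs a local trial.

That problem requires humic material in the starting water, and molecular-grade water supplies none. Your trainees' RNA will reach the reaction in essentially the same liquid as a standard. Go ahead on Thursday with the albumin mix, your normal template volume and the customary no-template controls.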